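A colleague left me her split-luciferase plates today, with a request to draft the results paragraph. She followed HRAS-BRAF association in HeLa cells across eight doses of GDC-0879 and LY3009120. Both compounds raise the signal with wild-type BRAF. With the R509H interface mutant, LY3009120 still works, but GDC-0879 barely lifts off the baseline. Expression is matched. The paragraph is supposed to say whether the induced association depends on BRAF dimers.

First I need each compound's affinity for the mutant itself. GDC-0879 is type I, and I should expect R509H to weaken its binding something like fivefold. Her flat curve could be the foot of a shifted one. That could overturn the conclusion, so a passing caveat won't do.

I'll label both purified kinase domains with europium anti-tag antibody, find the ATP-site tracer's Kd on each, and titrate in the inhibitors. Then Ki = IC50 / (1 + [tracer]/Kd), provided the IC50 values sit comfortably above the protein concentration.

Next I'll repeat her assay alongside a cellular dimerization assay, going higher wherever binding has weakened. LY3009120 is type II and may simply dimerize the mutant anyway, which would make its retained signal inconclusive.

I'll tabulate mutant-to-wild-type ratios for Ki and both EC50 values, with raw amplitudes beside them. A cellular shift far beyond the binding shift would be suggestive, but I'd still need comparable occupancy in cells. Unless binding holds and dimers vanish, my paragraph will describe the curves and leave the requirement undecided.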